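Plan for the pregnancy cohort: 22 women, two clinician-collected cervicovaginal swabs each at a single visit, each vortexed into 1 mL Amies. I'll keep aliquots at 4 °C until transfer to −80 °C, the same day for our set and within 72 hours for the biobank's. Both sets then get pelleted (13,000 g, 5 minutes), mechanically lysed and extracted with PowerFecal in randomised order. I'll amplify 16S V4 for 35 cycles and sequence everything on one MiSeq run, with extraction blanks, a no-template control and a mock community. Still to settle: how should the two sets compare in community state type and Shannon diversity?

The difference I need to size up is three extra days in the fridge, during which some taxa might grow or lose their DNA. To move a community from 90% Lactobacillus to 50%, the minority would need a ninefold relative gain, or just over three doublings. Vaginal lactobacilli, Gardnerella and the associated anaerobes double in roughly one to several hours when warm and fed, but 4 °C is below their growth range, and Amies supplies essentially no nutrients beyond the secretions. I would expect far less than one doubling.

Could selective loss do it instead? Pelleting discards free DNA, so lysis matters, but dead, intact cells still sediment and amplify. The same shift would require nearly 90% of the thick-walled lactobacilli to disintegrate, which is implausible. Some fragile Gram-negative cells may lyse, but probably only enough to nudge proportions.

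I also wonder whether 35 cycles could amplify background. A swab plausibly carries roughly ten million to a billion bacteria, against perhaps hundreds to thousands of reagent-derived copies. Contaminants should stay in the rare tail, where they barely affect Shannon diversity, and any PCR plateau bias applies to both sets.

I therefore expect the same community state type in all or nearly all 22 pairs, and closely matched Shannon values with no meaningful systematic shift. Differences of roughly 0.1 to 0.2 could arise simply between swabs, and a woman near a classification boundary might switch type. Differences between women should dominate, and I would run the plan as written.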